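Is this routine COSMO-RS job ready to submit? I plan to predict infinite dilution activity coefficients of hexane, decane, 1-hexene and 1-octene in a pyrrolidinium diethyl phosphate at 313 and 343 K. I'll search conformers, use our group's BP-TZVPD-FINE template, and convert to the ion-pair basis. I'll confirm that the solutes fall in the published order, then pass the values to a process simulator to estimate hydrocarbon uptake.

**Best answer:** You are relying on the most elaborate setting to deliver absolute values, and testing only their order. In a model built from several approximations, polishing one needn't bring the total nearer the truth, because another may dominate. A ranking won't reveal this, since values can all be several times too large and still line up correctly.

In COSMO-RS the dominant approximation is probably the interaction model. What FINE does in diethyl phosphates is known only from experience: it can put alkanes about tenfold high, with long chains worst, and alkenes four- to sixfold high. Your job could pass its check and still make the simulator badly underestimate uptake.

Add the other two levels before submitting. The cheapest, BP-SVP-AM1, is the best starting choice for hydrocarbons, though it underestimates them, and BP-TZVP underestimates them more. FINE earns its cost with alcohols, ketones and ethers, and you have none. Build separate inputs for each level, using AM1 geometries and BP/SVP COSMO single points for the cheapest.

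Findings differ between labs, so verify this against the published values themselves. Calculate the root mean square of ln(predicted/measured) for alkanes and alkenes separately, and take the level with the smallest. Give the simulator measured values wherever they exist, and try a twofold error in the rest.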